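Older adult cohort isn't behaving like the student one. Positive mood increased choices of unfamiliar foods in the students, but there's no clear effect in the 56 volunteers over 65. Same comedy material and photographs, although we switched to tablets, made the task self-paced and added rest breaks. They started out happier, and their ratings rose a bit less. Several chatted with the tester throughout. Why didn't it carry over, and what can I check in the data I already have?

Most likely the older group had less of a mood difference while choosing. They had less room to improve, and self-pacing, breaks and chat gave a smaller lift time to fade. Chat may also have cheered up the controls. You can't conclude it's age, because the procedure changed too.

First, test condition by cohort in a combined model. If the 56 were split into two groups, you had 80% power only for about d = 0.75, so if their interval includes the student effect, the cohorts may not really differ.

Next, compare post-induction mood between conditions, adjusting for baseline, and count ratings near the ceiling. Little separation points to a weak induction. Then plot the choice effect against minutes since the comedy, and before versus after the first break. An early effect that disappears suggests fading. Rerun without the chatters as an exploratory check. Finally, inspect choices by photograph, since foods unfamiliar to students may be familiar to this group, or ruled out by diet or dental problems.

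For the next run, pilot the comedy and foods with over-65s, use roughly five-minute blocks with a fresh clip after each break, rate mood after each block, and save conversation for tea afterwards. If the photographs repeat, put the key unfamiliar-food choices in the first block and make that the primary test, since later clips may renew the mood without renewing its effect on choices. Run students on the same tablet version. If mood stays separated and a larger sample still shows a cohort difference, age becomes a credible explanation.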